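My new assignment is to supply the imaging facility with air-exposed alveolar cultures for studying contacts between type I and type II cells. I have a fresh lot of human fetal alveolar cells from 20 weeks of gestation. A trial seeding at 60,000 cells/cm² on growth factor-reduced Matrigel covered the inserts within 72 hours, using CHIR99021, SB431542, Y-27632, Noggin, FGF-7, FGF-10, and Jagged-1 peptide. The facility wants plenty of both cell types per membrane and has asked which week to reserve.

Type II cells in these cultures mostly appear after the type I-like layer is complete, and more accumulate while the surface stays covered with medium. My 72-hour result therefore cannot set the airlift date. Lifting then would leave the facility fewer contacts to photograph.

I will ask for the fourth week after seeding. That allows fourteen days submerged to gain cells, followed by seven to fourteen days without apical medium to develop junctions and microvilli. The recipe stays constant, with feeds three times a week.

Since the lot is new and the schedule is not widely validated, my trial inserts can stay submerged for staining on days 3, 7, 14, and 21. I will divide HTII-280+ cells by total nuclei, multiply by 100, and lift the main batch at the age when that stops climbing. I also want absolute counts per field, because losing other cells would inflate the percentage.

For the final images I will pair HTII-280 with HTI-56. Podoplanin and surfactant proteins overlap too much in immature cells to separate the two types.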